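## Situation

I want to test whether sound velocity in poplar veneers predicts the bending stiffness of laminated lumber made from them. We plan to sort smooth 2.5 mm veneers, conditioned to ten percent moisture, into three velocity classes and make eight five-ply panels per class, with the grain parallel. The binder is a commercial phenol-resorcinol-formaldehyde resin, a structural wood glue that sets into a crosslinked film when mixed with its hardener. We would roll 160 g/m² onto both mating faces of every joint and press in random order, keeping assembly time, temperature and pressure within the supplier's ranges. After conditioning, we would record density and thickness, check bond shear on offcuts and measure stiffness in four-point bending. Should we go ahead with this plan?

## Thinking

The physics behind my expectation is simple. Along the grain, modulus is roughly density times velocity squared, and well-bonded parallel plies should pass their stiffness on to the panel. What I need to know is whether this way of gluing preserves that relationship.

Spreading resin on both faces is a habit suited to thick boards, and my plies are thin. Each joint gets 320 g/m², so four joints add 1.28 kg/m² of wet adhesive. If the poplar is around 420 kg/m³, my 12.5 mm of wood weighs about 5.3 kg/m². The wet glue is nearly a quarter of that, which deserves a closer look.

Could it swamp the wood? Once its water has gone, it amounts to perhaps a tenth of a millimetre or so per joint, partly soaked into the surfaces. As far as I know, the cured resin has a modulus of a few gigapascals, below that of poplar along the grain, and the outermost fibres, which matter most in bending, remain wood. I expect a modest shift shared by all classes, with their order intact. The resin will inflate panel density, but that is no obstacle to testing velocity as a predictor.

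The glue's water could soften the plies, but I condition before testing. Rough veneer could take up resin unevenly or leave gaps, but mine is smooth, and the offcut shear tests should expose poor bonding. Pressing might compact the lighter sheets more, but I am staying within the supplier's range and recording thickness and density. Random order keeps resin ageing from tracking class.

Could density differences blur the velocity classes? They could, though that would be a real limit of the predictor and part of my answer. Eight panels per class should reveal a practically useful trend, and four-point bending suits the question.

None of these objections gives me reason to change the design. I am fairly confident that faster veneers will make stiffer panels, and I will go ahead as written.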